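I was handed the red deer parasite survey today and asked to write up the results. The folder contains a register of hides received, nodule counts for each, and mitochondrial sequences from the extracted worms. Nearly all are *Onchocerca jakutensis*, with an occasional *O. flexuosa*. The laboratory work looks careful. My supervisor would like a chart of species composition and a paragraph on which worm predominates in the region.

The register lists hides, and I cannot find a single carcass in it. That changes what these counts mean. I would expect *O. jakutensis* to dominate this collection even if the deer carried plenty of both, because its nodules peel away with the skin while *O. flexuosa* mostly stays in the fascia on the back muscles. My chart would largely describe the skinning.

Could I scale up the few *O. flexuosa* records? I have no defensible multiplier. Evidence on how cleanly the species separate is thin, and our processor's technique could matter.

I will mark every carcass as unexamined, report the proportion of hides with *O. jakutensis*, and describe *O. flexuosa* as present but inadequately sampled.

For composition, I need to be there before trimming, taking consecutive deer and pairing hides with carcasses. I will search each inner hide, then the fascia from shoulder blades to sacrum and over the thighs, noting surface and region. After morphology and nd5 sequencing, a species-by-surface table will show me how they divide here. The chart must wait for that.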